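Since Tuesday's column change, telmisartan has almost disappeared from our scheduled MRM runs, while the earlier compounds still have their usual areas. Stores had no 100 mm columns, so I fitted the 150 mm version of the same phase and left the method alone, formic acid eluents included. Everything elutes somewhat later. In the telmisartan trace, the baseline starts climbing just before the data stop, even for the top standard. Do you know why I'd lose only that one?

Telmisartan is almost certainly eluting after its scheduled MRM window closes, and that climbing baseline is the front of the peak. The longer column delays everything, but the earlier compounds have shifted little enough to stay inside their windows.

1. Inject a high standard with scheduling off, extending the high organic hold and acquisition by a few minutes. A full-sized, later peak confirms it.

2. Enter the new retention times for every compound and internal standard, since others may be close to their edges. Allow at least 30 seconds either side.

3. Check that telmisartan elutes before the divert valve switches to waste or the gradient resets. Lengthen the wash and re-equilibration by about half for the extra column volume, then run a blank after the top standard.

If you want the original selectivity back, multiply all gradient times by 1.5 at the same flow, assuming the same internal diameter, before setting the windows. Should the peak be small even unscheduled, hold at 95% organic to see whether it is still on the column, and compare with the old column if you have it.

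Telmisartan results since Tuesday will need reinjection with fresh calibration, as the missing part was never recorded. Save the revised method under a new name so the original is ready when 100 mm columns return.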